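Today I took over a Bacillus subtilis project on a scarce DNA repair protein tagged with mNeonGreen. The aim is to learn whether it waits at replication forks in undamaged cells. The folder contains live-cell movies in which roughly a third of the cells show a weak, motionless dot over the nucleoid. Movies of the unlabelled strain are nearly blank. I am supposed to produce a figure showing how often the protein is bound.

Blank unlabelled cells cannot tell me what mNeonGreen does by itself. Free tag can produce motionless dots about this often, so my whole signal could be background. Findings vary between labs, and I need to test this in Bacillus directly. I will express unfused mNeonGreen from the repair gene's own promoter and ribosome-binding site, and treat only a repeatable surplus above that strain as evidence of binding. Non-replicating cells will show whether any surplus needs replication, and tagged fork subunits with known copy numbers will show how few molecules I could detect.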